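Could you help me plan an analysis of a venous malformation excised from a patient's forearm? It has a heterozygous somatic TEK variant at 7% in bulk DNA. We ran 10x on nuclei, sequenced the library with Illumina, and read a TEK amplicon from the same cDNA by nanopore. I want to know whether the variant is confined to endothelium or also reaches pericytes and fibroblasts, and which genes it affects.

Ordinarily people assign long reads by barcode and trust the consensus, but that can inflate mutant counts and make a confined variant look widespread.

I would treat those calls as permissive. Then genotype again strictly, admitting only barcode and UMI pairs that Illumina assigned to TEK. Weight UMI consensuses by base quality both times.

Your benchmark is about 7% to 14% mutant among genotyped nuclei, although preferential TEK capture in endothelium could legitimately raise it. For a large unexplained excess, tighten read and UMI support and reassess.

Let strict calls alone settle which populations are carriers. Pericytes and fibroblasts may express too little TEK, in which case they stay unresolved and need DNA genotyping. Also test DNA before dismissing an unexpected strict carrier. The same advice applies to microglia in cortical dysplasia, where labs still disagree.

Reserve permissive calls for mutant versus reference-only expression within established carriers, and see whether strict calls agree in direction. Support for this approach is thin and comes from brain, so validate your main result with joint DNA and RNA profiling.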